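The bacterial gene hutA switches on when iron is scarce. Yet in Vibrio cells lacking efflux pumps it rises in rich medium, because an envelope stress response also controls it. Other iron-regulated genes stay flat.

Gut organoids that glow brightly with calcein supposedly pump the dye out poorly. Those from microbially colonized animals, however, may simply have more of the enzymes that make it fluorescent. The mechanisms differ, but each signal has a second input that the experiment can disturb.

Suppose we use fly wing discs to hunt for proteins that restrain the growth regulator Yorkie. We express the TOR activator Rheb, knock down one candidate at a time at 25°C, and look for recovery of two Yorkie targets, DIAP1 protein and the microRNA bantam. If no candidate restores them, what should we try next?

This screen infers a regulator's state from products that have other inputs, so it may be trying to reverse something that never happened. Rheb is the counterpart of pump loss or colonization. It lowers DIAP1 and bantam with no detectable loss of Yorkie activity, by a mechanism still unknown. Good candidates could be discarded for nothing.

Consulting a second target helps with the bacteria, but these two mislead together, perhaps because both oppose cell death. So test the starting discs before adding candidates. Measure fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, with Yorkie knockdown as a control, and settle disagreements by measuring Yorkie bound to the enhancer. If these are unchanged, abandon this background. Switching to TOR inhibition and scoring localization would mislead too, since Yorkie then becomes more nuclear while binding and transcription decline.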